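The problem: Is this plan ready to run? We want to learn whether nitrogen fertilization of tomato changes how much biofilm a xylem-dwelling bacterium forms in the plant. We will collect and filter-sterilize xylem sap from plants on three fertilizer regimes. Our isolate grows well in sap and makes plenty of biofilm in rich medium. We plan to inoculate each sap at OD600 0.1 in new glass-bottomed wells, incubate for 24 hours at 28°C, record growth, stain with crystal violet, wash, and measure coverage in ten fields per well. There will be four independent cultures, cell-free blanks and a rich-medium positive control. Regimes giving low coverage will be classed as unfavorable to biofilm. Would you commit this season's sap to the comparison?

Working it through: What would an almost empty well mean here? Poor growth is an unlikely explanation, since the isolate grows in sap and growth is recorded. Stained sap deposits would show in the blanks, and failed dye would show in the positive control. None of those troubles me much.

The wash, though, selects for whatever sticks to the bottom, and that bottom is new glass, which is smooth, hydrophilic and negatively charged. In the plant, the bacterium attaches to textured walls of cellulose, pectin and lignin, with sap flowing past. It could make good biofilm there and still rinse straight off my wells.

Does the rich-medium control exclude that? Rich medium feeds cells, but its peptides and other components also adsorb to glass, and its solutes alter charge repulsion. In effect, it supplies its own surface treatment. I know xylem sap is generally dilute and low in protein, and filtering may remove some of the larger material that could coat a surface. The control could therefore look excellent while all three saps leave nearly bare glass. I would then class every regime as unfavorable because of the dish. Fertilizer could also shift sap ions enough to change adhesion to glass, producing a ranking with little bearing on vessels.

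The absence of flow is another difference from the plant, but I could accept that in a first comparison if the cells had a relevant surface to hold. Nothing stated shows that they attach in sap at all. I am not certain the assay would fail, but the risk is substantial, and the sap cannot be replaced this season.

I would not commit it yet. I would freeze most of it and run a little pooled sap through the exact protocol, comparing bare glass with cellulose-coated glass, each with its blank because the coating may bind dye. If the coated wells retain clear biofilm, I would run the three regimes on that surface. If they do not, the sap stays frozen until attachment works.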